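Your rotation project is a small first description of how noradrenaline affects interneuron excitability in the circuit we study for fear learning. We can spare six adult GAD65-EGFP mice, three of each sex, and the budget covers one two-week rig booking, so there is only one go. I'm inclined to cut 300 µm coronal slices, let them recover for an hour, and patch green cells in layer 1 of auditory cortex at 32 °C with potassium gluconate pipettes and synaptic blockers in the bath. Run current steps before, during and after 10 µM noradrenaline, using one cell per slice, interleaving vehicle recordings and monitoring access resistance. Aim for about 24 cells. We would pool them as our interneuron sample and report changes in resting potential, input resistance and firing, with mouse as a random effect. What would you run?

Six mice and ten working days make 24 cells plausible. Each animal should give me about four coronal sections through auditory cortex, and six recording days leave some slack for rig trouble. Vehicle recordings come out of that total, so I can describe a reasonably consistent effect, but adding doses, antagonists or a sex comparison would leave too few cells for each.

My first doubt is pooling. GAD65-EGFP favors interneurons from the caudal ganglionic eminence and largely misses parvalbumin cells, which would distort a survey across layers. Layer 1, however, is populated mainly by the favored lineage, so the line suits the job. Its neurogliaform and other cells could respond differently, but each cell supplies its own baseline, so opposing responses would be visible. I could not support subtype comparisons at this size anyway.

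Time in the whole-cell configuration could wash out signaling components or shift input resistance. Interleaved vehicle, access monitoring and washout give me reasonable protection against mistaking drift for an effect. One cell per slice avoids carryover and desensitization, the blockers remove most network contributions, and 10 µM should be ample to engage the receptors.

What those controls cannot reveal is loss of the drug. Noradrenaline oxidizes in warm, oxygenated saline, so a reservoir prepared in the morning could deliver progressively less. I do not know how fast that would happen on this rig, but a weak result could not be revisited.

I would run your design, diluting noradrenaline from a frozen, light-protected aliquot immediately before each application. I would pool the cells as planned, with mouse as a random effect, as a first description of GAD65-EGFP interneurons in layer 1 of auditory cortex.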